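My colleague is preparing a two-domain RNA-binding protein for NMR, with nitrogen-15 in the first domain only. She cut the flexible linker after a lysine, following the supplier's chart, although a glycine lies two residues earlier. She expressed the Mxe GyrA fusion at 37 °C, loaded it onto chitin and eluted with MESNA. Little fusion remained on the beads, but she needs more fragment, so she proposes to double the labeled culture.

The thioester in an eluate comes only from fusion that survived expression. Lysine junctions can lose approaching half to hydrolysis in warm cultures, so fully cleaved beads do not prove a good yield. Before spending more isotope, she should reclone to end at the glycine, which typically loses under a tenth. Whatever the chart suggests, 200 mM MESNA for 12 hours or longer at room temperature should release plenty. Because reports are mixed, she should compare both constructs unlabeled, measuring free intein on thiol-free gels and thioester recovered per liter.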